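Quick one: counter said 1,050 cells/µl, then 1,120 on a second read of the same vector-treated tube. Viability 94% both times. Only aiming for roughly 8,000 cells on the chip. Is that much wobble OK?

Yes, that's fine. The reads differ by about 6%, which is ordinary counting noise, and 94% viability is good. Use the average, 1,085 cells/µl.

Assuming this is 10x, that sits comfortably in the usual 700 to 1,200 cells/µl range. Take the volume from your kit's loading table, and check whether your 8,000 means loaded or recovered. Loading 8,000 takes about 7.4 µl, whereas recovering 8,000 takes roughly 12 µl on Next GEM, and a little less on GEM-X. Either way, the counting wobble shifts recovery by only a few hundred cells.

Keep the tube on ice, load within about 30 minutes, and mix gently just before pipetting, since cells settle quickly. I'd only recount if you see clumps or the tube sits much longer.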